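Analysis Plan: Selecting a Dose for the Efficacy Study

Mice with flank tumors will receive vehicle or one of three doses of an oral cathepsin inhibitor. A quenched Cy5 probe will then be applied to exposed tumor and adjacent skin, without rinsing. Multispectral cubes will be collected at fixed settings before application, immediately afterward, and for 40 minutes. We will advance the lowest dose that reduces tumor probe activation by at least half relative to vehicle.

Intact and activated probe will be estimated separately. Intact probe emits light that a single dye component would largely score as activation, which could make an adequate dose appear too weak. First-frame subtraction cannot correct for subsequent pooling, drainage, or consumption.

The intact reference will come from skin immediately after application, and the activated reference from vehicle tumors at peak activation. Matching autofluorescence will be subtracted from both. Each mouse's pre-probe cube will supply tissue and stage spectra. Every cube will be fitted as a nonnegative sum of these four fixed references.

The endpoint will be the summed activated component at 30 minutes, minus its pre-probe value, divided by treated area and by volume if that varies. Dose selection will use its ratio to vehicle.

We will require probe spectra that differ beyond replicate variation after peak normalization, low activated signal on skin, and suppression by excess inhibitor. Because the accuracy gain is unestablished, we will report whether omitting the intact component changes the selected dose. Indistinguishable spectra or erratic weights will trigger a single-spectrum analysis with baseline subtraction and the inhibitor control.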